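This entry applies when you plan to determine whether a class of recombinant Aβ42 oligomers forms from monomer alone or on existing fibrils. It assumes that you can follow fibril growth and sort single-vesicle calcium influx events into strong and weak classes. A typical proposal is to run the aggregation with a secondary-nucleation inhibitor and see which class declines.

1. Test the inhibitor on aggregates that have already formed. Split an untreated midpoint sample and add the working dose to one half and buffer to the other. BRICHOS R221E suppresses existing strong Aβ42 oligomers in this assay, and any inhibitor sharing that property would mimic blocked formation.
2. Incubate briefly to limit fresh aggregation. Score each class separately, and include inhibitor alone to reveal effects on the vesicles.
3. If activity holds, reduced formation is the better explanation, so confirm it with step 5. If activity falls, complete steps 4 to 7.
4. Fit each class jointly with fibril growth at 2, 3 and 5 µM peptide. Include primary formation, because secondary-dominated models miss the early signal.
5. Compare reactions with and without sonicated seeds at 1.5% or 2.5% of monomer, because added fibrils favour secondary products.
6. Use an unrelated inhibitor, such as M1 at 0, 5 and 20 µM with 3 µM peptide, to expose effects peculiar to one reagent.
7. Record an origin when steps 4 to 6 agree. Otherwise, record only reduced activity.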